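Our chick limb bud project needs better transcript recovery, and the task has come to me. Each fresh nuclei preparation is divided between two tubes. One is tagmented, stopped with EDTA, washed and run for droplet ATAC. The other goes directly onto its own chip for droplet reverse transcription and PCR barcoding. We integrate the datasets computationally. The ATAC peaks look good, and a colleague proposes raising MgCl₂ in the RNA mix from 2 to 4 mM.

Could this cost us any ATAC quality? It can when tagmented nuclei go through reverse transcription and barcoding in one compartment. There, extra magnesium seems to revive lingering Tn5, and free adapters can prime background, so the fraction of reads in peaks drops. That arrangement calls for decoy DNA and an adapter-blocking oligonucleotide.

Our nuclei, however, are divided before tagmentation. Those used for RNA never meet Tn5 or its adapters, and those used for ATAC never meet the RNA mix. The additives would have nothing to act on, so this is an ordinary magnesium titration.

I will run one suspension at 2, 3 and 4 mM, keeping incubation time and loading constant. The dNTPs will stay fixed too, because they bind magnesium. After bringing the libraries to the same depth, I will compare UMIs and genes per nucleus and inspect the cDNA traces for nonspecific products. If 4 mM performs best, we will adopt it, and the ATAC protocol can carry on unchanged.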